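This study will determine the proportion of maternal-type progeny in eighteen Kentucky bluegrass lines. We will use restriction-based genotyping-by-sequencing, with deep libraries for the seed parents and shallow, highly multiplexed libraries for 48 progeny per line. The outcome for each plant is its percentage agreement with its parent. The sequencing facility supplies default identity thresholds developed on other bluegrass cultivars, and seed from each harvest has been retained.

**Calibration.** Each parent will contribute three independently digested and barcoded libraries, sequenced among her progeny at their depth. Known clonal and sexual progeny will be included. Facility defaults alone are inadequate because a genotype with high background mismatch can make clonal progeny resemble hybrids under an identical protocol.

**Thresholds.** Agreement will be computed over at least 50 homozygous and, separately, 50 heterozygous parental SNPs. We will examine replicates by parent before any pooling and fit low-scoring groups separately. Thresholds will come from fifth-percentile quantile regression, with depth and control type as candidate predictors. Groups lacking known clones will have their heterozygous threshold reduced by the fifth-percentile difference between ordinary replicates and known clones.

**Decisions.** Progeny meeting both thresholds will count as maternal-type. If a parent's replicate libraries fail and all her progeny miss the shared threshold, that line will remain unscored pending new replicates.

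**Verification.** Thresholds for small groups will be imprecise. Retained seed from atypical lines will undergo flow cytometry, and disagreements will be reported.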